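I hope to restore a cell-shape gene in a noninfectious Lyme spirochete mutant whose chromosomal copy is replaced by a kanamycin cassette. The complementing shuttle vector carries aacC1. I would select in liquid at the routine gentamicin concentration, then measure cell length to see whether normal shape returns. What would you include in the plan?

Start by finding the gentamicin dose that stops your mutant. Noninfectious B31 with the PflgB-aphI kanamycin cassette on a plasmid grows in liquid at the routine 40 µg/mL and needs about 80, four times as much as strains with unrelated markers. A mutant with an integrated cassette may tolerate it too. Untransformed survivors would keep their abnormal shape and look like failed complementation.

Test twofold steps from 10 to 320 µg/mL on the mutant, its unmarked ancestor and an aacC1 strain. Use the medium, cell density and duration you intend for selection. Incubate at 34°C in 5% CO2 for at least four days, and inspect five or more dark-field views per well. Any motile spirochete counts as growth. Look for yellowing several days later.

Stay at 40 if that stops the mutant. Otherwise, try a dose of at least 80 that stops it while sparing the aacC1 strain. Hold kanamycin at 200 µg/mL and carry a no-DNA control throughout. Measure cell length only after PCR confirms the complementing vector.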